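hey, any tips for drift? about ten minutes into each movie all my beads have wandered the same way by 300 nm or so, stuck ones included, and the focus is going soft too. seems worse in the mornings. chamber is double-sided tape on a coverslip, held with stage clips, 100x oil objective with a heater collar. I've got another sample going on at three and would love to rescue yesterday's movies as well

That sounds like thermal drift, most likely from the objective and stage still warming up, which fits the bad mornings. Yesterday's movies should be rescuable, because the stuck beads recorded the drift for you.

For three o'clock, turn on the collar, lamp and camera now and leave them on, ideally for at least an hour, with an oiled dummy slide in place. Prewarm the chamber and buffers, then give the mounted sample 10 to 15 minutes to settle, since the objective heats it through the oil. Press the tape down firmly, seal the ports if you can, and seat the slide flat with the clips bearing evenly and any tubing slack. Shield the stage from air vents, use focus lock if you have it, and choose a field with at least three stuck beads.

A five-minute test movie will tell you what's left. Drift that steadily slows is warm-up, so wait longer. Drift that swings back and forth suggests the collar controller or air conditioning is cycling. If it restarts whenever you reclip a warm chamber, suspect the clips or creeping tape, and try a rigid holder or epoxy along the edges. If it won't settle in time, record shorter movies and refocus between them. For future mornings, leave the collar on overnight or put it on a timer.

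For yesterday's data, average the displacements of several stuck beads, smooth over a second or two, and subtract that from every track. Check it on a stuck bead you left out, which should now sit still. In fields without stuck beads, use the smoothed average of all the tethers, or subtract each bead's running mean over about four seconds if you only need RMS motion.

Subtraction won't fix the soft focus, so plot the stuck beads' corrected RMS against time and trim each movie where it starts to climb. Otherwise, the extra tracking noise can look like a longer tether.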